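Just a little iron can let a bacterial mutant that is sensitive to manganese scarcity grow normally, possibly because many enzymes work with either metal. A screen that omits manganese but restores iron can therefore miss the mutant altogether.

Tadpoles kept without food offer a second case. In water that looks clean they can still fill their guts, perhaps with microbes or debris, so growth attributed to yolk may partly reflect feeding. Both designs withhold an input while another route to it, or to its equivalent, stays open.

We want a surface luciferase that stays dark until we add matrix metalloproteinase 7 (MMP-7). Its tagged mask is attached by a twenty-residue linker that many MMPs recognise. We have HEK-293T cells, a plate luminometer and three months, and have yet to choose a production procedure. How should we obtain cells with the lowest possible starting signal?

A broadly recognised linker also leaves other routes open, and any input arriving through them will make the baseline read high.

- The withheld manganese or food corresponds to MMP-7.
- The iron or swallowed material corresponds to the cells' proteases.
- The unexpected growth corresponds to light before digestion, which would be blamed on the mask.

Iron can be left out of a recipe, but this source is encoded in the host. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can switch on such constructs almost fully. The inhibitor marimastat leaves residual activity, whereas deleting all five genes can remove it.

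The evidence is narrow and other labs' results are mixed, so first test a length-matched linker requiring 3C, a protease the cells lack. If only the MMP version glows undigested, obtain or make the knockout. Electroporate Cas9 with three guides per gene, sort single cells and sequence every locus, allowing several weeks or more. Confirm normal production of unmasked luciferase. Then transfect at about 70% confluence, change to Opti-MEM at 24 hours, and harvest at 48. Background should match the 3C version, and MMP-7 should restore roughly the unmasked signal.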